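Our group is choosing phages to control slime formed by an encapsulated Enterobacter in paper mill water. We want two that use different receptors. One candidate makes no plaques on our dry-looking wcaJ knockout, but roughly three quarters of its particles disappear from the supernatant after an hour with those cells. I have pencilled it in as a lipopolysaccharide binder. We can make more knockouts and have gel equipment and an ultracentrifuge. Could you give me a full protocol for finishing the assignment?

The priority is to compare different capsule mutants and see what polysaccharide each retains. A dry, resistant wcaJ knockout can still carry very large polymer and slowly adsorb most phage, while another knockout binds next to none. Your result therefore cannot yet single out lipopolysaccharide (LPS).

1. Assemble the parent and at least two different capsule mutants. Add a spontaneous rough, resistant isolate if available.
2. Extract about 10⁹ CFU of each with hot phenol and water. Remove protein and nucleic acid, precipitate with ethanol, pellet the LPS by ultracentrifugation, and dialyse the supernatant.
3. Run 12% SDS-PAGE and stain with alcian blue, looking especially above the 250 kDa marker. Compare size distributions, since rising LPS can mask falling capsule in a total polysaccharide measurement. Examine LPS separately by silver staining.
4. Add phage to matched cell densities and to cell-free medium. Titrate free phage at 10, 30 and 60 minutes, stopping productive hosts before progeny emerge. Calculate percent adsorbed as 100 × (1 − free titre / time-matched cell-free titre).
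5. Record spots and single plaques separately. Haze may reflect enzyme activity, and missing plaques do not prove failed attachment.
6. Complement the deletions and measure neighbouring gene expression, because one deletion can depress other transferases.

Now read the gel beside the curves. If adsorption builds only in mutants with large polymer, leftover polysaccharide is your best candidate. If a mutant retains LPS yet barely binds, LPS alone probably does not explain attachment. If binding continues without detectable polymer, test your LPS idea with double mutants. Until you have the gel, report the adsorption and state that residual capsular material has not been excluded.

Support for this pattern is limited, correlational and mixed between laboratories, so verify it in your Enterobacter. Alcian blue also stains other acidic polymers, so confirm identity with capsule antiserum or a specific depolymerase.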